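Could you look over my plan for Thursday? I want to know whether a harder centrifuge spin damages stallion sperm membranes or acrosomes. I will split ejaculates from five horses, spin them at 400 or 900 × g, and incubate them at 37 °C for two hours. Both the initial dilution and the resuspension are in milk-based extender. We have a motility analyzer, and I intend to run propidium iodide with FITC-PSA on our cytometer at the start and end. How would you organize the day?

Your usual live stain suits this experiment. What decides that is the incubation medium. With the albumin, bicarbonate and calcium of a capacitating medium, swimming sperm join head to head and fall outside the single-cell gate, making the sample look deader and more acrosome-reacted than it is. I would then use a fixable viability dye, fix, and break up the clumps. Your sperm are in milk-based extender before and after spinning, so you can skip that work.

1. Divide each ejaculate between the two speeds, keeping volume and spin time equal. Resuspend both pellets to the same concentration.
2. Prepare unstained and single-stained controls for gates and compensation. A portion damaged by freezing and thawing will help locate the positive populations.
3. At each sampling time, mix gently and measure total motility on a separate aliquot.
4. Dilute another aliquot to about one million sperm/mL in your normal staining buffer. Add propidium iodide and FITC-PSA at your established concentrations, and incubate in darkness for your standard time. Stagger the tubes so that all wait equally long.
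5. Acquire promptly, excluding extender particles and gating single sperm identically for both speeds.
6. Count propidium-negative sperm as membrane-intact. Since you have not permeabilized the cells, PSA-bright sperm have reacted or damaged acrosomes.
7. Tabulate membrane-intact, total reacted and live reacted percentages next to motility. As ordinary quality control, confirm that the intact percentage is close to or above the motile percentage.
8. Calculate the difference between speeds within each horse at each time, treating the horse as the replicate.

If the harder spin consistently leaves fewer intact membranes or acrosomes, you can read that as centrifugation damage.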